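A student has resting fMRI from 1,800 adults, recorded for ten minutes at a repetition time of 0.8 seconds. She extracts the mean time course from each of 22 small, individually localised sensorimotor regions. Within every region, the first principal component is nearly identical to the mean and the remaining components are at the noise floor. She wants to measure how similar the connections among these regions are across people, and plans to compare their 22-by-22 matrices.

Question 1: When can using so few nodes make people look misleadingly different?

Answer: The risk arises when each node is a broad network containing several temporally distinct signals. Representing them with one time course can introduce false edges that vary across people. In large cohorts, stochastic PROFUMO with 100–150 surviving modes addresses this by modelling subcomponents alongside the broad networks.

Question 2: Does that concern apply to her regions?

Answer: It does not. Beyond the first component, each region contains only noise, so its mean already represents the one measurable signal there. A small node count is harmless in this respect when nothing is being merged. She has no reason to replace her chosen regions with a larger decomposition.

Question 3: How should she finish the analysis?

Answer: She should proceed as planned. For each adult, she estimates partial correlations with Tikhonov regularisation, initially 0.01, and transforms the 231 unique edges using z = atanh(r). She then correlates those values between every pair of adults and summarises the distribution.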